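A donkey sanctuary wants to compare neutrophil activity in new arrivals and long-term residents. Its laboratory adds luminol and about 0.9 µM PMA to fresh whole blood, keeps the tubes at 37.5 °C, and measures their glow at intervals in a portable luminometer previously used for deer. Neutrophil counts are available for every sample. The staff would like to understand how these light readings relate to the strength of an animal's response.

Record a few donkeys every 5 minutes for at least 90 minutes, and fix the routine duration only after seeing their curves descend.

The reason follows from how the light arises. Activated neutrophils release oxidants that make luminol glow, so the signal is approximately L(t) = N × A × f(t). Here N is cell number, A is total output per cell, and f(t) is a rising and falling time profile with unit area.

Integrating to a stopping time T and dividing by N gives A × F(T), where F(T) is the fraction of the response completed. Comparisons reflect A only when that fraction is similar between animals. On the rising limb, even a modest delay cuts F(T) sharply, so lateness is indistinguishable from weakness.

T must therefore lie well beyond the peak. Deer peak at around 10–15 minutes, whereas horses under these conditions take around 50–60. The horse estimate is provisional, may partly reflect assay conditions, and need not apply to donkeys. If your largest reading comes near the end, increase T.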